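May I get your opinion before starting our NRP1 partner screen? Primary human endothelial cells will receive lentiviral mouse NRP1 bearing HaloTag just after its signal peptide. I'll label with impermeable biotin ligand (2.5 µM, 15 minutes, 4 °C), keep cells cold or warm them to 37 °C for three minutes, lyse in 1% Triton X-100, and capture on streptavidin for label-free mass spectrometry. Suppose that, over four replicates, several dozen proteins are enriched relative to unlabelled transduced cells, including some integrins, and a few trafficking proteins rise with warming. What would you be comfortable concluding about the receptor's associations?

The readout measures whatever stays on streptavidin. Naturally biotinylated carboxylases and bead-binding proteins should appear equally in unlabelled transduced cells, so without bait-dependent capture there would be little enrichment. Cold labelling with impermeable ligand selects surface NRP1, provided free ligand is washed away before lysis.

Enrichment could nevertheless include proteins that bind HaloTag, share incompletely solubilised membrane, or join the overexpressed bait after lysis. These may explain individual hits, but are unlikely to explain the whole set, particularly as integrins are established NRP1 associates. A surface HaloTag control would help sort individual candidates.

The warming effect could also reflect greater bait recovery. The covalent label is applied before warming, so recovery should be similar, and a general increase would lift most partners together. A selective rise in a few trafficking proteins, after normalising to NRP1, argues against that explanation. Three minutes is a reasonable interval for early endocytosis.

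The result would support a set of candidate proteins associated, directly or indirectly, with surface-labelled mouse NRP1 in human endothelial cells, including integrins, with some trafficking associations increasing as membrane traffic resumes. Direct binding and function remain untested, and leading hits merit confirmation with endogenous NRP1. The screen is reasonable to start as planned.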